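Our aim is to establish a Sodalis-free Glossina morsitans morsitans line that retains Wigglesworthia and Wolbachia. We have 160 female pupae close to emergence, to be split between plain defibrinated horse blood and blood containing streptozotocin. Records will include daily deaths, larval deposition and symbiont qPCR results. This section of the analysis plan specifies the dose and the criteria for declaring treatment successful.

Deposition counts arise from working ovaries, one larva per cycle, whereas symbiont qPCR only counts genomes. At 2.5–20 µg/ml, streptozotocin leaves Wigglesworthia counts normal while ovaries atrophy and births end after cycle one. We will therefore supply 0.5 µg/ml in all meals from emergence and assess fertility directly. Success requires larvae per surviving female comparable to controls through at least cycle two, plus offspring that retain both other symbionts and test negative for Sodalis by qPCR and culture. These checks matter because the dose has limited validation across colonies.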